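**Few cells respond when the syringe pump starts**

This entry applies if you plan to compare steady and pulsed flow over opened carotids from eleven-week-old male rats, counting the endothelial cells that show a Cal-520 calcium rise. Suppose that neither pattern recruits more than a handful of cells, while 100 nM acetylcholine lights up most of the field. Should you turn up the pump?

**Likely cause.** Look up the euthanasia record before changing the flow. Killing rats with the pentobarbital product Pentoject at 200 mg/kg intraperitoneally removes nearly all flow-evoked calcium signalling from this preparation. About 90% of cells remain responsive to acetylcholine, so a bright field does not establish normal endothelium. The agonist tests its own receptor and downstream events, leaving flow detection unexamined.

**What will not help.** The suppression survives ordinary washing, and pyruvate does not reverse it. Higher shear is an untried remedy.

**Other causes.** For rats already killed with CO₂, confirm that saline is moving across the tissue and contains 2 mM pyruvate, then examine the shear and the preparation.

**Action.** Ask the animal unit for the brand, because pentobarbital products are not interchangeable: Euthatal at 200 mg/kg intraperitoneally preserves the response and is a working alternative. Where the record shows Pentoject, leave those arteries out of the comparison. Repeat the steady and pulsed runs at your original pump settings, using rats killed by approved CO₂ overdose.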